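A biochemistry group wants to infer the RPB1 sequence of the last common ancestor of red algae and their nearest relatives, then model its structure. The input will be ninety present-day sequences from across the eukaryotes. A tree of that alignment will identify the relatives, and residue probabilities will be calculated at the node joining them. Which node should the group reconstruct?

Begin with how the alignment arises. Expected change along a branch equals rate multiplied by time. Two sequences can therefore be alike through recent separation or through slow change. At any column, a match may be ancestral, or it may be derived and shared by descent, transfer or convergence.

Next consider what support measures. Bootstrapping resamples those same columns, and posterior probabilities depend on those columns and the model. Neither adds an independent witness. Indeed, slow RPB1 sequences can form unexpected clades with strong support that withstand long-branch removal, although which kind of match is responsible has not been established.

Finally, ancestral reconstruction takes its node as given. It can return confident residues for an ancestor that never existed.

It follows that an unexpected node needs outside evidence first. Infer trees from other genes where its members are not unusually slow, and search those genes for shared derived indels or intron positions. If they corroborate the node, reconstruct it. Failing that, declare it unresolved by RPB1 and reconstruct an independently established ancestor, such as that of the red algae themselves.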